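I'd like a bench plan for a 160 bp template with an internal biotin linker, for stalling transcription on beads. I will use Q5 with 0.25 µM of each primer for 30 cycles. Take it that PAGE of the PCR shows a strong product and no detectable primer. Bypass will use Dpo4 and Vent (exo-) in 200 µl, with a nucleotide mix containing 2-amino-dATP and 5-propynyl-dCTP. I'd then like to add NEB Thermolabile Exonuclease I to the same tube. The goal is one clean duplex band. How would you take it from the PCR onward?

Adding the exonuclease to the same tube is right for this preparation.

The time to avoid that is when excess primers reach the end of bypass together with dNTPs. Experience at the bench, rather than any controlled comparison, shows that direct digestion at 37 °C can then yield primer dimers, probably because Dpo4 extends primers that pair at the lower temperature. Exonuclease I cannot remove those duplexes, so such preparations need a column between bypass and digestion.

Your PCR leaves no detectable primer, so the excess that feeds dimer formation is missing, whichever polymerase is responsible. Direct addition gives usable templates with primer-depleted Q5 reactions, your nucleotide mix and your exonuclease. Here is the whole sequence.

1. Purify the PCR product on a silica column, as you normally would before bypass.

2. Assemble the 200 µl bypass reaction with the purified DNA, Dpo4, Vent (exo-) and the mix containing 2-amino-dATP and 5-propynyl-dCTP. Incubate it for 1 h at 55 °C.

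3. Bring the finished reaction to 37 °C and add 1 µl of Thermolabile Exonuclease I straight to it. This corresponds to 0.5 µl per 100 µl.

4. Mix, and incubate for 4 min at 37 °C.

5. Move the tube to ice and leave it there while the block heats to 80 °C.

6. Return the tube to the hot block for 1 min to inactivate the exonuclease.

7. Column-purify the DNA and elute it in 50 µl of 10 mM Tris-HCl, pH 8.0.

8. Give the finished template its routine inspection by native and denaturing PAGE. Expect one main duplex band at the position of your 160 bp product on the native gel, and take that DNA forward to the bead experiment.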